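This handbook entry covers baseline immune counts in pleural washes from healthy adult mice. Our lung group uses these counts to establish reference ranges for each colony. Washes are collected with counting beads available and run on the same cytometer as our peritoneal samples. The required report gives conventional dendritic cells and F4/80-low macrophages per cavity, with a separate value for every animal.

1. Stain chilled cells for viability, CD45, lineage, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, because warmth causes CD115 loss.
2. Fix, permeabilize and stain RELMα. In resting peritoneum, CD115+ CD11c+ cells comprise both macrophages and apparent dendritic cells, so CD115 alone overcounts macrophages. RELMα divides them, whereas CD64 fails and CD206 is incomplete.
3. Process a fluorescence-minus-one control identically, because fixation changes background.
4. Gate live CD45+ lineage-negative F4/80-low MHCII+ singlets, since some F4/80-high macrophages also make RELMα.
5. Record CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as dendritic cells. These provide positive and negative RELMα references, respectively.
6. Measure each animal's double-positive count, D, and its RELMα+ fraction, p. Add pD to macrophages and (1 − p)D to dendritic cells, flagging Ly6C+ RELMα− events as probable monocyte descendants.
7. Label pleural results provisional, because the supporting evidence is sparse and peritoneal. Validate by testing whether RELMα+ cells need CCR2 and RELMα− cells need Flt3L. Meanwhile, also report the extremes with D assigned entirely to either lineage.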